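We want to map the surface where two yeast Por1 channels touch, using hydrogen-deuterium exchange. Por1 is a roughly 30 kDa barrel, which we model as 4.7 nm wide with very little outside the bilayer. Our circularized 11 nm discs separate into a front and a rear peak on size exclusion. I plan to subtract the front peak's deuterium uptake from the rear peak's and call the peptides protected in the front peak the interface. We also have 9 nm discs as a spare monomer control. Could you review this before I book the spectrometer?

Establish which peak holds the pair first, or your protection map could have the wrong sign. A circular scaffold limits the perimeter, so the second Por1 goes in at the expense of lipid. That can shrink the particle enough to put pairs in the rear peak.

Your dimensions make this plausible. Two barrels need 9.4 nm, against about 9 nm of bilayer. Subtract 17 nm² per barrel from the enclosed 64 nm², double for the two leaflets, and divide by 0.6 nm² per lipid. You get about 155 lipids with one barrel and at most about 100 with two.

This remains a geometric inference with slim experimental backing. Keep the peaks unmixed, count barrels by cryo-EM, and compare with twice the Por1-to-scaffold molar ratio from calibrated densitometry.

Then subtract uptake in verified pairs from uptake in verified singles, using the same scaffold. Treat protected peptides as candidates, since lipid loss and scaffold contact can also change exchange. Avoid substituting the 9 nm control without imaging it, because tight discs may lose their lipid and alter the channel's conformation.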